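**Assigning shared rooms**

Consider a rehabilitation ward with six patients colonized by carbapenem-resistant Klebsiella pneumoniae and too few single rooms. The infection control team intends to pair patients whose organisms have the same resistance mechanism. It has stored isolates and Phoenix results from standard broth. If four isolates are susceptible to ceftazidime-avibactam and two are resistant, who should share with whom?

The usual shortcut groups the four susceptible cases as carriers of KPC or OXA-48-like enzymes, but it can put a metallo-β-lactamase (MBL) carrier among them. Although avibactam has no effect on MBLs, some Enterobacterales producing NDM or VIM test susceptible on Phoenix. The susceptible share of gene carriers ranges from zero to around one in four, according to the collection. A roommate could thus acquire a new resistance mechanism.

Test all six isolates by PCR for NDM, VIM, IMP, KPC and OXA-48-like genes. When a susceptible isolate carries an MBL gene, tell the treating team that its result is unreliable.

Then assess function. Hold 10 µg meropenem disks for four hours in incubated tryptic soy broth suspensions, with and without 5 mM EDTA, before 18 hours on an E. coli ATCC 25922 lawn. An active MBL leaves little or no zone, and EDTA restores at least 5 mm. A negative does not clear the carrier, as it can reflect either a broken gene or masking by a serine carbapenemase.

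Pair patients by matching genes, and give unmatched patients the single rooms.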